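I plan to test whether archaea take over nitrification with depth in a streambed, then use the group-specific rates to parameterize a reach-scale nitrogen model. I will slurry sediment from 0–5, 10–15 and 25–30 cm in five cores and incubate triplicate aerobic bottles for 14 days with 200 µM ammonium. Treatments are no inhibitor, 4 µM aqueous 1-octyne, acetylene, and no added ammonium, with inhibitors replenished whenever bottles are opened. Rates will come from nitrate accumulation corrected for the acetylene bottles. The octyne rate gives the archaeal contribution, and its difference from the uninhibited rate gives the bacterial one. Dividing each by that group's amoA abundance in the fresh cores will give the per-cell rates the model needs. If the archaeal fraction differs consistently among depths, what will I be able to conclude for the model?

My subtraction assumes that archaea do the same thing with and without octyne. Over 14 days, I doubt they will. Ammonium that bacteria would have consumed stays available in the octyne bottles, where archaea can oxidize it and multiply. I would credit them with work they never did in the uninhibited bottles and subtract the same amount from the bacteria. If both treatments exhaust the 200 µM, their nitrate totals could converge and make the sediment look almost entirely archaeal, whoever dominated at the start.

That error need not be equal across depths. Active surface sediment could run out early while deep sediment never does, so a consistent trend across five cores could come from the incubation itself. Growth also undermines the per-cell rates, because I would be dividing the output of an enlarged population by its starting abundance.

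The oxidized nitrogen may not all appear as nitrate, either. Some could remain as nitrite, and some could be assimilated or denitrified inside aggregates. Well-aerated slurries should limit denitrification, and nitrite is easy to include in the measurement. But whose product is it in the octyne bottles? Calling it archaeal requires bacterial activity to fall to zero, and none of my treatments tests that. Octyne is hydrophobic, and both organic matter and bacterial communities change down a core, so even a replenished dose might work unevenly. A resistant fraction of 40 percent could mean that archaea do 40 percent of the work, or that they do none and bacteria are only 60 percent inhibited.

As designed, then, I could conclude only that octyne-resistant nitrification varies with depth. That puts a ceiling on the archaeal contribution, and dividing it by archaeal amoA could assign bacterial work to the wrong cells.

I will add initial and final bacterial and archaeal amoA counts to every treatment, and sample nitrite plus nitrate repeatedly before ammonium runs out. If bacteria multiply under octyne but not acetylene, I will estimate their residual activity for that sediment in a joint fit of growth and nitrogen production. Only rates that this check supports will enter the reach model, as potentials.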